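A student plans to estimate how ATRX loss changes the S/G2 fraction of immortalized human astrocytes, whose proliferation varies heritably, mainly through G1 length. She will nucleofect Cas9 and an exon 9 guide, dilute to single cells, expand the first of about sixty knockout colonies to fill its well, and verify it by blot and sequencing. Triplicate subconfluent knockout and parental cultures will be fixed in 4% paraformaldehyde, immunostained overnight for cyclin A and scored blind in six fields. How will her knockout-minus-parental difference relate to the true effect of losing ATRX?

Let's follow the cells and ask what else each step does to them. Nucleofection and Cas9 cutting can cause a damage arrest, but that should fade over weeks of expansion. Paraformaldehyde and overnight staining should preserve nuclear cyclin A similarly in both groups. Washing can dislodge rounded mitotic cells, but these are only a few percent of the culture and largely outside the fraction we want. Subconfluent plating limits contact inhibition. None of these should shift the comparison much.

The culture well, though, also acts as a racetrack. By taking the first of sixty colonies to fill it, we select for fast growth, and here growth varies heritably, mainly through G1 length. The best of sixty sits roughly 2.3 standard deviations above the mean for a normal distribution. Some of that lead will be luck in getting started, but the inherited part survives expansion. The parental culture has been through no equivalent single-clone selection.

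Now we can connect that to cyclin A. If G1 shortens while S and G2 stay the same, more of the cycle is spent cyclin A positive. As a rough illustration, ignoring age structure, ten hours of S/G2 in a 25-hour cycle gives 40%. Take five hours off G1 and we get 50%, with no contribution from ATRX. That could easily rival the real effect. Blotting and sequencing confirm only the knockout, and triplicates remeasure the same unusual clone.

So we expect her knockout-minus-parental difference to be biased upward. It will exaggerate a true increase, create an apparent increase if there is no effect, and shrink or even reverse a true decrease. She should compare several randomly chosen knockout clones, including slow ones, with control-guide clones derived the same way, or measure efficiently edited pools soon after recovery. Restoring ATRX in her clone would also help separate genotype from inherited growth rate.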